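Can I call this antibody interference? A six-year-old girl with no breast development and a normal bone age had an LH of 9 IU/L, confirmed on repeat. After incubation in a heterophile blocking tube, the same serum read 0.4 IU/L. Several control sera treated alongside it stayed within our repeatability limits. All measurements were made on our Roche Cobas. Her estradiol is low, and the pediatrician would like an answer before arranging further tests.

Yes, that is good evidence of heterophile interference, and you can read it in the ordinary way.

The time to distrust these tubes is when LH is measured on a Beckman Access or DxI. There they can produce large, erratic increases, possibly because mouse antibodies in the blocker interact with goat anti-mouse complexes on the particles. You used Roche Cobas, whose LH assay has a different design and is generally little affected by the treatment itself. Your steady controls support that for your own tubes.

Calculate the decrease as 100 × (untreated − treated)/untreated. Yours is about 96%, far beyond analytical variation, and it moves the result toward what the examination suggests.

Tell the pediatrician that the original LH is unreliable and was probably falsely elevated by interfering antibodies. Amend the report under your normal procedure, and follow local policy on confirmation if an exact concentration is needed, since blocking may be incomplete. Add a note to her record too, because the same antibodies could affect other immunoassays.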